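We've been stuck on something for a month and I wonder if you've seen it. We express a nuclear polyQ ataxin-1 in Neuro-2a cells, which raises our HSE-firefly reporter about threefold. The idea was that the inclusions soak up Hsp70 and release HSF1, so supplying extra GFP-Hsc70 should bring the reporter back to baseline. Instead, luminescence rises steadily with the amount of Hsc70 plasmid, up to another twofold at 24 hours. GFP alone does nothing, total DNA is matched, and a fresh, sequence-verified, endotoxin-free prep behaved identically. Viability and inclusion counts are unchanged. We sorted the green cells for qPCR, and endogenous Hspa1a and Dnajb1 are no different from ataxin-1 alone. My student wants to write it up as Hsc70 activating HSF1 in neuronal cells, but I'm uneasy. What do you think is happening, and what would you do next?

I suspect your Hsc70 is acting on the luciferase protein and barely reaching HSF1. Without heat shock, Hsc70 is largely cytoplasmic, while HSF1 and your inclusions are mostly nuclear. Firefly luciferase is a classic Hsp70 client and sits in the cytoplasm, so extra Hsc70 may keep it active longer and give more light per transcript. Unchanged Hspa1a and Dnajb1 fit that explanation, though it still needs testing, so I wouldn't claim HSF1 activation.

First look at where the GFP-Hsc70 sits. Then repeat the Hsc70 titration with the same firefly variant under a constitutive promoter, with and without ataxin-1. A similar rise would show that the effect doesn't need the HSE. Compare raw counts, since Renilla can also respond to chaperones. Give parallel wells 25 µg/mL cycloheximide for two hours. A higher ratio of treated to untreated signal with Hsc70 points to stabilization.

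Alongside that, measure firefly mRNA in your sorted samples, using thorough DNase treatment and no-RT controls because reporter DNA will amplify too.

- If mRNA is flat while light rises, the effect is post-transcriptional, as I expect. Blot for soluble and pelleted luciferase. More activity per unit of protein, or a shift into the soluble fraction, supports folding, while more total protein suggests stabilization or increased translation.
- If mRNA rises from both reporters, suspect a general effect on plasmid delivery or expression, which an integrated reporter should help avoid.
- If only the HSE reporter's mRNA rises, test a mutated HSE and HSF1 knockdown, and sample endogenous targets at 6 to 12 hours in case you missed a transient response.

ATPase-deficient Hsc70 K71M is a useful supporting control, although it can act as a dominant negative and induce stress itself.

Your qPCR also shows that Hsc70 didn't lower the endogenous targets, but it may never have replenished the nuclear pool, so the sequestration model still needs testing. Check that ataxin-1 raises them relative to empty vector and a short-polyQ control, and that the original threefold signal requires HSF1. If both hold, titrate Hsc70 carrying a classical nuclear localization signal alongside your current construct and an export-tagged version, imaging each and using endogenous transcripts as the main readout. If location is the problem, only the nuclear version should lower both transcripts and light. If it doesn't, try it without GFP, or try nuclear-targeted Hspa1a, with and without DNAJB1.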